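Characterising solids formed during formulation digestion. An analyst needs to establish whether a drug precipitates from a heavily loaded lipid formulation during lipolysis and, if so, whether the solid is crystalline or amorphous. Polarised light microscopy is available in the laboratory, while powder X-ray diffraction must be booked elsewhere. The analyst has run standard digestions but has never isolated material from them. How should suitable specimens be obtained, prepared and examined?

Centrifuge the digest, examine the fresh, wet pellet by polarised light microscopy, and book diffraction once you know it contains drug. Run a drug-free digestion alongside, because calcium soaps also sediment and can be birefringent.

Take 1 mL samples before adding enzyme and at about 5, 30 and 60 minutes. The early sample matters with medium-chain self-emulsifying formulations, where drug can separate within minutes and then partly redissolve. Stop lipolysis with 5 µL of 1 M 4-bromophenylboronic acid in methanol per mL, then centrifuge at 37 °C, typically at 20,000 g for 15 minutes. Remove the supernatant and any oil, including dense, drug-rich oil just above the pellet, which could be counted as precipitate. Extract a duplicate pellet for HPLC, as a rising drug content is the best evidence of precipitation.

Place a little pellet under a coverslip and view it immediately between crossed polarisers at 100 to 400 times magnification. Avoid washing or drying, which can dissolve or crystallise the drug. Birefringent needles or plates absent from the blank indicate crystalline drug, although very small crystals can be missed.

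For diffraction, spin down a whole digest on the day of the booking, stopping it at the time point that gave most drug in the pellet. Spread the damp pellet on a low-background holder, cover it with thin film and scan about 3 to 40° 2θ. Include pure drug, blank pellet and blank pellet spiked with the same amount of crystalline drug. Peaks in the spiked control but none in your sample support an amorphous precipitate, while new peaks suggest another crystal form. If transport takes hours, recheck by microscopy for crystallisation before scanning.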